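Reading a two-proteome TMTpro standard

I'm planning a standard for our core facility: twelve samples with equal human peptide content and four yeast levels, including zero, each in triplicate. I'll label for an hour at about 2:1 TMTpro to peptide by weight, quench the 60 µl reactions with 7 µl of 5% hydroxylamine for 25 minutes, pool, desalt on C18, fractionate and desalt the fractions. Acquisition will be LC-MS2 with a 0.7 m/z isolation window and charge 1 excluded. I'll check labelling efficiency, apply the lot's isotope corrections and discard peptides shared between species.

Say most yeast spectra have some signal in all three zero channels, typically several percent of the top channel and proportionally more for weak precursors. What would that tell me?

Your zero channels contain no yeast, but they do contribute labelled human peptides and spent reagent. Could leftover tag supply the signal? It would have to survive two desalts and fractionation, then coelute within the 0.7 m/z window for most yeast precursors. Hydrolysed and quenched tags are small, mainly singly charged species at a few discrete masses. Charge exclusion does not prevent their co-isolation, but they could affect only occasional spectra.

Cross-labelling after pooling is also unlikely, since roughly 0.5% hydroxylamine for 25 minutes is an ample quench. Residual isotope spillover would scale with the yeast signal, so it would not become proportionally larger for weak precursors or readily fill all three zeros evenly.

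The pattern therefore indicates co-isolated human peptides, the ordinary MS2 interference that this standard is designed to reveal. They add a roughly equal background to all twelve channels, which does not cancel in ratios and matters more when the yeast precursor is weak. A background of 5% of the true top signal turns 10:1 into 7:1. Report the zero-to-top ratio against precursor intensity as your interference measure, and normalise on human peptides only, since total peptide content differs by design.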